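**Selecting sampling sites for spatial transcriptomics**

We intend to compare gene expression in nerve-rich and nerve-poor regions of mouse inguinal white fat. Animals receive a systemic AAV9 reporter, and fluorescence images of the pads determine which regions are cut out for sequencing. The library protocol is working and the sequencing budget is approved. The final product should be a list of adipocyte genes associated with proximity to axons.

1. Drive the reporter with EF1α, which covers TH and CGRP axons with less background than CAG. Under hSyn1, both can stay invisible despite containing synapsin, even after anti-GFP staining. Innervated regions would then enter your nerve-poor group and blur the gene list.
2. Inject 1e12 vector genomes retro-orbitally four weeks before collection to allow expression.
3. Counterstain pilot pads for TH and CGRP and confirm reporter overlap before sequencing, because results vary between laboratories.
4. Classify regions by fibres alone, since labelled adipocytes also contribute brightness.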